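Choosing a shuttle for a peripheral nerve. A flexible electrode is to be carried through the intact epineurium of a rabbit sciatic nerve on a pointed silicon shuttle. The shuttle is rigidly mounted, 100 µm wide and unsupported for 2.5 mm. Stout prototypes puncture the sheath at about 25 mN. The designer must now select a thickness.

Most designers would assume a pinned tip (K = 0.7) and obtain 18 µm. However, points skate on curved sheaths and nerves roll, so even a severalfold load margin can fail. Start from the fixed-free condition, K = 2, which demands roughly eight times the bending stiffness. For force F, length L, width w and modulus E = 169 GPa, t = [12F(KL)²/(π²Ew)]^(1/3) gives 36 µm. Remeasure F at that thickness, recalculate, and only then add a safety margin. This guidance is extrapolated from excised ganglia, so verify it with force and video recordings in fresh nerve.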